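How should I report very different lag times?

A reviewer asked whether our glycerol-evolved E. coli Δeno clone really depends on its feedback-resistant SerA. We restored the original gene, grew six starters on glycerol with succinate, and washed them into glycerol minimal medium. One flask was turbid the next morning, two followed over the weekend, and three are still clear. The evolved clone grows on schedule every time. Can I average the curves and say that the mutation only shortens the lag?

Curves like these typically arise when each starter contains a different number of new mutants. Succinate keeps the revertant growing, while glycerol gives an edge to any cell that loses SerA feedback inhibition again. An early mutation leaves many descendants and a short apparent lag, a late one leaves few, and a starter with none stays clear. Washing cannot remove them, and averaging disguises them.

Hold off on that claim, and sequence all of serA from the turbid flasks, since new changes can lie outside your original codon. If it is intact, retest isolates and sequence their genomes.

Above all, repeat the experiment with starters that contain no glycerol. Restreak on glycerol-free plates and put about eight verified colonies, plus parent controls, into separate tubes of M9 with 40 mM succinate and roughly 5 to 10 mM xylose. That range is a guess, and the swap is not widely tested, so run your old medium alongside.

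After three carbon-free washes, seed 20 mM glycerol at OD600 0.01 and follow each flask for five days or more. Revertants that grow only in supplemented controls, beside a thriving parent, would support dependence.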